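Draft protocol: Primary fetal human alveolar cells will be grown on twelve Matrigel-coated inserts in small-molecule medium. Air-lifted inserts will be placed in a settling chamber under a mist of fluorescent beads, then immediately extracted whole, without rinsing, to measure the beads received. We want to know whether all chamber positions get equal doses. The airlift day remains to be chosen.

Comments: Cell autofluorescence is the obvious worry, but it is a background shared by these identically grown inserts and can be subtracted.

The open step is a change from growth to maturation, which can curtail a population that develops late. In these cultures HTII-280+ type II cells accumulate after confluence, and better submerged, so studies that need them allow 7–14 days before lifting.

An early lift may well leave fewer here too. To mislead you, though, that shortage would have to affect the measurement. Droplets settle regardless of which cell lies below, and immediate whole-insert extraction recovers beads whether or not they were taken up. The usual timing will serve.

1. Air-lift all inserts at confluence, around day 3.
2. Assign them randomly to positions, keeping unexposed blanks.
3. Expose, extract, and compare blank-corrected fluorescence across positions.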